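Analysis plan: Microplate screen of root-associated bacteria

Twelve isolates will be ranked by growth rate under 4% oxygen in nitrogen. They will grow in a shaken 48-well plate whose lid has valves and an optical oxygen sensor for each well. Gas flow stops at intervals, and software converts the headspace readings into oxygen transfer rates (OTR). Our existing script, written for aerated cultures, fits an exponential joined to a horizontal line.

The script will be changed to allow a rounded transition, potentially hours long. For each well, we will plot ln(OTR) against time and take the growth rate from the straight portion only. Forcing a corner would pull already slowing points into the exponential fit, lowering the estimates and possibly reordering the isolates.

Each sealed well, like a sealed flask, draws on a finite oxygen reserve, here about a fifth of what air provides. That reserve falls during every stop and can also sink between cycles as the bacteria respire faster. The driving force for transfer therefore fades as demand climbs, which probably helps smooth the curve.

We will estimate the fraction lost per stop as OTR × liquid volume × stop duration × RT / (oxygen partial pressure × gas volume), in consistent units, with R the gas constant and T absolute temperature. Because this omits longer-term drift, we will also inspect the unprocessed readings.

The expectation comes from sparse flask evidence, and oxygen affinity could contribute too. We will check it by running one isolate at several fills under both gases.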